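# Editing far from a Cas9 cut in *Plasmodium knowlesi*

## Distant homology arms still work

Deleting a large region with one guide forces the donor's homology arms to lie far from the cut. In the malaria parasite *Plasmodium knowlesi*, such donors still integrate with each arm 5 kb away, even when only the Cas9 plasmid is selected. The edited share of surviving parasites falls gradually over kilobases, and longer arms recover much of the loss.

Experience from other organisms, where editing drops steeply with distance, may suggest that you need a second guide or a huge clone screen. Here, one central guide is enough to replace about 10 kb.

A possible reason is that *Plasmodium* lacks canonical end joining. Cut parasites generally repair from the donor or die, so even rare repair could account for many survivors. Alternatively, repair itself may reach far from the cut.

## Choose arm length for the distance

Beside the cut, 400 bp arms work well. Lengthening them speeds the culture's recovery but adds little to the edited fraction. Do not carry that experience over to a large deletion. At 5 kb, 400 bp arms give a low, erratic yield, whereas 800 bp arms leave roughly half of the survivors edited.

Use 800 bp arms at that distance. The exact gain is uncertain, and the rescue is partial, so expect a mixed culture. A junction PCR band from the bulk culture does not measure the edited fraction. Isolate clones and genotype them for both integration and loss of the original sequence.

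## Beyond one locus

This pattern is known for one guide at one dispensable locus, using PCR-made reporter donors. It isn't established for other loci or species, greater distances or distant arms longer than 800 bp, nor is any advantage over two guides. An occasional guide also fails outright and needs replacing.

In another species, compare linear reporter donors with 400 and 800 bp arms at your intended distance, using the same working guide and parasite batch. Count the reporter-positive fraction once the cultures recover from selection, because unintegrated donor can also give a signal early on.

In *P. knowlesi*, 400 bp arms are fine beside the cut. When the arms must lie up to 5 kb away, start with one guide near the middle of the region and 800 bp arms, and plan to clone.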